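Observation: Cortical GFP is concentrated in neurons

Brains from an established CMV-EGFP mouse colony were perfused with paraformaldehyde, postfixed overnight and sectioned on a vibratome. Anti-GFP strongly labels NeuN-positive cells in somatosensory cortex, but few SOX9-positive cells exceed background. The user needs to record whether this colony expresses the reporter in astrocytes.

Do not record astrocytes as negative yet. Fixation may have masked their GFP, however strong the neurons look. Ahead of blocking, treat spare sections at 80°C for 15 minutes in 0.1 M Tris containing 50 mM glycine (pH 8.0). Run unheated neighbors in parallel, with wild-type controls for both conditions and matched imaging. Compare the percentage of SOX9-positive cells that stain for GFP. Keep the heating step if that percentage rises, controls remain clear and SOX9 staining survives. Supporting evidence is only qualitative, so omit heating if it adds nothing.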